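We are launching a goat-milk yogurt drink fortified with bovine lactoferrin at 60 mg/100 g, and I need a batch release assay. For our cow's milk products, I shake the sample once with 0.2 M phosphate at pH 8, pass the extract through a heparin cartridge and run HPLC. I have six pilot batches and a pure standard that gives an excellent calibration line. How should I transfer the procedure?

First measure spike recovery in the drink itself, because pure standards cannot reveal protein that stays in the food or escapes the cartridge. Your buffer may well suffice, although laboratories disagree widely on partially hydrolysed formula, for untested reasons.

Spike portions at 30, 60 and 120 mg/100 g, extract twice with warm phosphate and pool. Calculate percentage recovery as 100 × (spiked result − unspiked result) / amount added.

If it is below about 90%, prepare fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusting to pH 6.0 last. These loosen associations with the food and sequester calcium, which inhibits capture. Heparin binding survives this much urea. Include all four, since they work best together, and check the homogenate's pH, since their recovery declines towards pH 8. At your content, below 100 mg/100 g, consider two or three extractions even with additives.

The recipe rests on one laboratory's evidence, so confirm that standards bind in it and repeat the spikes before releasing batches.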